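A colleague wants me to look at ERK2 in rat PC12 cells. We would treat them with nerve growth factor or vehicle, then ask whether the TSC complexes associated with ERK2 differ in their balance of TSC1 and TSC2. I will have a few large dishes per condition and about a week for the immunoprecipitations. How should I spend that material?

Most people would grab TSC2 and blot for TSC1. Yet that approach overlooks the extra TSC1 bound to Akt in CBAP-knockout Jurkat cells, which a pan-Akt pulldown reveals. I can't assume the same holds for ERK2, but the kinase is my best first bait. I'll use anti-total ERK2, confirm that it recovers more TSC than IgG does, and quantify ERK2, TSC2 and TSC1. Different TSC1/TSC2 with unchanged TSC2/ERK2 will mean different composition. Both subunits declining together will mean less binding. The ERK2 pulldown gets first claim on my dishes.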